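This method is for choosing the soft overlay in a double-layer plaque assay when you need large plaques and high counts. With a T5-like phage on E. coli, conventional 0.5-0.75% agar overlays give titers two- to fourfold lower than 0.3% agar does, and plaques only a quarter to a third as wide. Agarose is no upgrade. Diluting it raises counts nearly as much as diluting agar, but at 0.2-0.3% its plaques are half as wide as those in agar, or smaller, and its counts are about a third lower.

A more concentrated gel slows phage diffusion through the lawn, so plaques grow less. Agarose probably shrinks plaques by forming a stronger gel at the same percentage, although agar's charged polysaccharides or minerals might instead help phages attach or spread. The lower counts in concentrated gels may reflect fewer successful infections, or simply plaques too small to see.

For T5-like phages on E. coli, use 0.3% agar (3 g per liter of LB) over a 1.5% agar base. One way to plate is to mix 100 μL of phage dilution and 200 μL of host suspension into 10 mL of overlay at 47 °C. Pour, let it set for 30 minutes at 20 °C, and incubate overnight at 37 °C. When size matters most, use 0.2% agar and allow longer for setting. It roughly doubles plaque width with little change in count. Keep the recipe fixed across samples you intend to compare.

These effects hold for this kind of phage, with a genome of about 110 kb, in thick 10 mL overlays. For other phages, hosts or the usual 3-4 mL layers, start with 0.3% agar, and check before replacing an established recipe. Plate one dilution series in triplicate in your usual overlay, 0.3% agar, 0.2% agar and 0.3% agarose, holding host, volume and incubation constant. Look for the highest count and for the point where softening stops raising it, remembering that a plateau does not prove every infectious particle is detected.

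A conventional overlay is fine when it matches the softer ones in count and its plaques are readable. At 0.5-0.75%, agar and agarose give the T5-like phage similarly small plaques, so swapping them does little for size. For jumbo phages with genomes above 200 kb, about 0.15% agarose may help, so add it to the comparison. Unless your own plates favor another recipe, use 0.3% agar.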